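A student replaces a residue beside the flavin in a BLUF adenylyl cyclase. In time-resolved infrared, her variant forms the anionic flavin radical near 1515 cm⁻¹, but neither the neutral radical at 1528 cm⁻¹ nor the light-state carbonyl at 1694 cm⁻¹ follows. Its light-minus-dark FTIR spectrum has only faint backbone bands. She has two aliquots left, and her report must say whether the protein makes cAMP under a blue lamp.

**How do these signals arise?**

The pulsed spectrum reflects yield per excitation, while difference FTIR reflects the lit fraction in light minus that in darkness. A lamp accumulates a lit fraction f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, cross-section σ, photon flux I and lit-state lifetime τ.

**Does the faint FTIR confirm that the enzyme is inactive?**

No. With a lifetime of seconds, an undetectable yield can build substantial occupancy, and protein already lit-like in darkness cancels from the FTIR. Both measurements could therefore miss an enzyme with nearly wild-type efficiency. The evidence is thin and these explanations are unquantified, so she must measure activity.

**How should she use her aliquots?**

She should first look for a flavin red shift under sustained light, since even a few nanometers is a clue. Whatever she sees, she should assay variant and wild type in darkness and continuous light, varying ATP. She then fits v = kcat[E][S]/(KM + [S]) and reports kcat, KM, their ratio and absolute dark rates.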